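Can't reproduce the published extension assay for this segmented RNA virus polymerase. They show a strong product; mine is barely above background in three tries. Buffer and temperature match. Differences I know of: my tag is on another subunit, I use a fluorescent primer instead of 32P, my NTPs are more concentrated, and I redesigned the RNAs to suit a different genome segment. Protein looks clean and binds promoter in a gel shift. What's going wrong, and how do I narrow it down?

The redesigned RNAs are my main suspect. These polymerases depend on the 5′ hook, pairing between the promoter strands and the primer's register, and changing segment can disturb any of them. A gel shift may only show that the 5′ strand binds. Check that both strands come from the same segment and sense, and that the primer still pairs with the same template positions. In some of these enzymes, even one extra match seats the primer poorly, probably letting the NTP for the template base in the incoming nucleotide site outcompete it.

Next comes the fluorescent primer. A dye can obstruct a short primer or replace a required cap, and detection is less sensitive than with 32P, especially if they incorporated labelled NTPs. Third, extra NTPs chelate magnesium and can favour invisible unprimed synthesis. The tag is least likely, though it can impair activity or enrich incomplete complexes.

Order the exact published RNAs and compare them with yours, each at the published and your NTP concentrations. Add a lane at your concentration with magnesium raised to match the extra NTP. If only their RNAs work, introduce your changes one at a time, starting with the overlap if yours is longer. If lower NTPs or extra magnesium rescues it, keep that condition.

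If everything stays weak, use their labelling method once, or extend unlabelled primer with an alpha-32P NTP. A strong product then implicates the dye or detection. Failing that, check subunit stoichiometry, cleave or move the tag, and ask the authors for a little active enzyme as a positive control.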